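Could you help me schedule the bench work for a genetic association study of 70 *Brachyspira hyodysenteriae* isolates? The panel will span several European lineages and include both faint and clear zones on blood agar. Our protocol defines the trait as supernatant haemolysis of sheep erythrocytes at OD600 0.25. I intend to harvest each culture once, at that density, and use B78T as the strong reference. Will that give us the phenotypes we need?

Yes, one harvest density will do. A second matters when the aim is to call an isolate weak in general, since some that look weak on plates and at OD600 0.25 reach the level of B78T at 0.55. Your protocol makes activity at 0.25 the trait itself, so nothing a denser culture does could alter the value you need.

1. Grow independent replicate cultures of each isolate, with B78T and a known weak strain in every batch. Spread the lineages across batches so that day effects are not mistaken for genetic ones.
2. Harvest each culture at OD600 0.25 ± 0.05 and note its actual density.
3. Incubate the supernatants with sheep erythrocytes, using fresh broth for background and 2% Triton-X for complete lysis.
4. Read at 450 nm and compare each isolate with the B78T from its own batch.

Name the trait in full, including the density, in your tables and conclusions. Then book the single harvest as you intended and take those values into the association analysis.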